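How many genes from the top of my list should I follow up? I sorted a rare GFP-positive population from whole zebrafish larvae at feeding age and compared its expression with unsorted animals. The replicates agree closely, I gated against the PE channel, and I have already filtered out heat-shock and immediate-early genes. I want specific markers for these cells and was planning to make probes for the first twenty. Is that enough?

Let your known markers set the depth, because the first twenty could all belong to another organ. Digestive cells that autofluoresce or weakly express the reporter can survive PE gating and look convincing by microscopy. Their enzyme transcripts are so abundant and exclusive that a small admixture gives large, reproducible fold changes, while background flattens those of modestly expressed markers.

Look up where each leading gene is normally expressed. If you find a run of trypsin, elastase and chymotrypsinogen, set it aside along with genes that rise and fall with it across replicates. This does not happen in every sort, but it is quick to check.

Next, locate established markers restricted to your cells. If they sit around rank 250, draw candidates from that whole stretch. Test them by in situ hybridization in intact larvae, and expect many to disappoint. Confirming by qPCR on the same RNA cannot tell you which cells supplied a transcript.

Revisit your filtered genes too, since a real marker can resemble a stress gene.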